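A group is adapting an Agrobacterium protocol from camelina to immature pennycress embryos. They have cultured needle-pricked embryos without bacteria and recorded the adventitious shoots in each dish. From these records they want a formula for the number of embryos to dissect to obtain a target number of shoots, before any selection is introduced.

The usual approach multiplies the bacteria-free yield by a survival fraction, which wrongly assumes that inoculation can only subtract.

Shoots per starting embryo equal the fraction surviving times the shoots per survivor. Let P be this yield after pricking. If inoculation scales survival by s and shoots per survivor by r, the working yield is Y = P × s × r. Even when s is below one, the product s × r can exceed one.

That product can also depend on wounding. In immature camelina embryos it appears to be about one for intact tissue, yet can be two to three after pricking. The evidence is slim, and in pennycress the product may well fall below one.

Y must therefore be measured directly. Run untreated, pricked, inoculated and pricked-plus-inoculated embryos in at least three dishes of 20 each, all with Timentin and without selection. Include a pricked mock inoculation to check for handling effects. Divide the combined treatment's shoots by its starting embryos to obtain Y. For a target of T unselected shoots, dissect T/Y embryos.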